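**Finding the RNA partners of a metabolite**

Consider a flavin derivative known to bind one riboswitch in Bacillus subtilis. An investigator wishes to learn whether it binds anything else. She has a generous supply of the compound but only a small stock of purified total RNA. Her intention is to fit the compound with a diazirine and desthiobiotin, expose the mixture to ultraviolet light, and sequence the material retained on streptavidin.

The affinity tag should be absent during irradiation. Desthiobiotin or its linker appears to associate weakly with RNA, and crosslinking fixes enough of these contacts to conceal a real target, even one that free ligand competes away. Use a diazirine probe bearing a small alkyne, irradiate, and only then click on desthiobiotin azide. Expect to sacrifice about half the material, which is worthwhile even with scarce RNA. Judge enrichment against an identically processed probe lacking the ligand. Since few systems have been examined, confirm selectivity by RT-qPCR against two unrelated transcripts.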